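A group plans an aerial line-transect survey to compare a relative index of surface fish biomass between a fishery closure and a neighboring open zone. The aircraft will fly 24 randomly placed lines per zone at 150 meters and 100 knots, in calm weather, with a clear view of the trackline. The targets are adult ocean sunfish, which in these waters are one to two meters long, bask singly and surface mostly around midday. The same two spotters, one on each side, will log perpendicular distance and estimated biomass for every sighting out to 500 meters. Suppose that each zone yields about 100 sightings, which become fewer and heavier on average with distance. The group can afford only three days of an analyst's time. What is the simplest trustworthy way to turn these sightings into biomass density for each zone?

The tempting route is to fit one detection curve, estimate fish density and multiply by mean observed weight. But our sightings get heavier with distance. With randomly placed lines, big fish have no reason to lie farther from the aircraft, so we are probably missing small ones out there, and the raw mean would inflate biomass. We can't count on that cancelling between zones, because the closure may hold different sizes.

Could the trend mean something else? These fish bask singly, so it isn't school size. The spotters might overestimate distant fish, which we can't exclude, although a two-meter fish staying visible farther than a one-meter fish is explanation enough.

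We could keep only a narrow strip, but that would waste many sightings. With about 100 per zone, we can instead let detection depend on size, which standard distance-sampling software handles well within three days.

What about fish missed on the line itself? Calm water, large targets and a clear view make that a small worry. Submerged fish fall outside a surface index, so we need no dive correction. Midday surfacing does matter, though, since flying one zone at noon and the other later could manufacture a difference.

So let's fit one half-normal detection function to both zones, truncated at 500 meters, with log estimated biomass as a covariate. We divide each fish's biomass by its fitted probability of detection within the strip, sum by zone, and divide by the area covered, which is total line length times twice the 500-meter half-width. Bootstrapping whole lines within zones, refitting each time, gives intervals for both densities and their ratio.

We should expect lower densities than the raw mean would give, and can be fairly confident in them as a relative index, though a modest difference may go unresolved. Our one precaution is to alternate zones within the same midday windows.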